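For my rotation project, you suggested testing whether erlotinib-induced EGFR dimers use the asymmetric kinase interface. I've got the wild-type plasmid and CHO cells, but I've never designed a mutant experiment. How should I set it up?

Break each face of the interface separately, then see whether mixing the mutants restores dimers. Use I706Q, which disables the N-lobe receiver face, and V948R, which disables the C-lobe activator face (I682Q and V924R in mature numbering). Make them by site-directed mutagenesis and sequence the whole plasmids.

CHO cells have essentially no endogenous EGFR, which keeps this clean. Transfect six-well plates with empty vector, wild type, each mutant, and a 1:1 mutant mix, using about 1 µg total DNA per well. The next day, serum-starve overnight, then give DMSO or 1 to 10 µM erlotinib for an hour.

Get dimer detection working with wild type first. Wash into cold PBS, crosslink with 1 to 2 mM BS3 for 30 minutes on ice, quench with Tris, and blot for EGFR from a 3 to 8% gel. Quantify the fraction near 350 kDa across three independent transfections. If it's faint, try co-immunoprecipitating differently tagged receptors.

If the interface is required, each mutant should lose erlotinib-induced dimers and the mix should partly recover them. Unchanged dimers could mean another contact, or that the drug overcomes the mutation.

Check that surface expression is comparable, since poor delivery also looks like lost dimerization. So could weaker erlotinib binding, since interface mutations can alter the drug pocket's conformation. These mutants may bind normally, but if the mix doesn't rescue at 10 µM, confirm drug occupancy, for example by NanoBRET tracer displacement, before concluding that the interface is required.

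Also give drug-free wells 50 ng/mL EGF for five minutes. Phosphorylation should be weak with either mutant and return in the mix, confirming that your constructs work.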